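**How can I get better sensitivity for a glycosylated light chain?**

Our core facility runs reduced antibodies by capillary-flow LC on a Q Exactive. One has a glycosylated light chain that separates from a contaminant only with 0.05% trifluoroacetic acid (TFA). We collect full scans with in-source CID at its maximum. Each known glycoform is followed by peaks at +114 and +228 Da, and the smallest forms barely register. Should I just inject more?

The repeating 114 Da step is the giveaway: it matches TFA adducts, which divide your signal. Loading more will not stop that, and they can survive the highest in-source setting.

Acquire with All Ion Fragmentation at the lowest available energy. This activates ions in the nitrogen-filled collision cell, where a small setting can outperform a large source voltage. On an Exactive Plus the starting point is 10 eV, but check whether your software uses normalized energy.

Since your separation needs TFA, keep it. Halving it or mixing in difluoroacetic acid will still leave adducts. Complete replacement with 0.05% difluoroacetic acid, together with the cell, cleans spectra further but costs resolution.

Evidence across instruments is sparse, and source activation does work on some setups, so test each setting on and off in triplicate. For large, medium and small glycoform peaks, record unadducted intensity and the relative signal at offsets of n × 113.993/z (n = 1 to 3, z = charge). Keep the new setting if satellites shrink and more clean glycoforms appear without extra sialic acid loss at 291.095 Da.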